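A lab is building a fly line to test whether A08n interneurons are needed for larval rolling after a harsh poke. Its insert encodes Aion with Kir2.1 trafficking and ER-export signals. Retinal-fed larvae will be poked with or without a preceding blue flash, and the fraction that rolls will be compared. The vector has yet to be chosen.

**1. Why can the usual choice, 20xUAS, mislead?**

With these signals, abundant Aion can impair rolling before illumination, shrinking the apparent contribution of the neurons.

**2. Which vector is preferable?**

Start Aion at 5xUAS, which suffices for silencing, although evidence covers only one neuron type. Similarly tagged KCR1 differs, so start with its validated 20xUAS lines.

**3. How should either line be checked?**

Compare unlit, retinal-fed larvae with driver-only and effector-only controls. If they differ, exclude stray light, close Aion with 595 nm light and retest. Lower expression if the deficit persists.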